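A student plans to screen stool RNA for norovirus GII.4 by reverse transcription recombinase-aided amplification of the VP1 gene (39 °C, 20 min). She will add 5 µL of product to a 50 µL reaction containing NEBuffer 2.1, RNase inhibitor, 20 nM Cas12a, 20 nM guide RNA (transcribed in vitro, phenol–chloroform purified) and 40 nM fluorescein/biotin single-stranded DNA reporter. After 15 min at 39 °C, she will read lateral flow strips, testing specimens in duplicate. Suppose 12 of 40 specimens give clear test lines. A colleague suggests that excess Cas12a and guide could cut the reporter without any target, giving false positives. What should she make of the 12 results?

Cas12a loaded with guide RNA is essentially inactive against bystander DNA until the guide pairs with a matching DNA target. That pairing opens the nuclease site, which then cuts single-stranded reporter repeatedly. Having more enzyme and guide than target does not in itself switch this activity on. At 20 nM each, the concentrations are ordinary for a detection assay, and any target-independent cleavage over 15 minutes should be slight.

For the colleague to be right, the shared reagents would have to cut enough reporter to produce a clear line without help from the specimen. That could conceivably happen if the guide preparation carried an activator, such as leftover transcription template. However, every reaction receives the same enzyme, guide and reporter for the same time. Background of that strength would give test lines throughout the run, whereas 28 of the 40 specimens gave no clear line. Those reactions show that the detection mixture does not generate clear positives by itself. A background hovering near the visual threshold would tend to give faint lines and inconsistent duplicates, rather than a distinct group of clear results.

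What distinguishes the 12 is therefore something in the added amplification product, and the expected cause is VP1 amplicon recognised by the guide. There is no reason to reduce the Cas12a or guide concentration on the strength of this suggestion.

With duplicates agreeing and the usual run controls valid, she should record the 12 specimens as positive for norovirus GII.4 RNA in this screen, which is 30% of those tested.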